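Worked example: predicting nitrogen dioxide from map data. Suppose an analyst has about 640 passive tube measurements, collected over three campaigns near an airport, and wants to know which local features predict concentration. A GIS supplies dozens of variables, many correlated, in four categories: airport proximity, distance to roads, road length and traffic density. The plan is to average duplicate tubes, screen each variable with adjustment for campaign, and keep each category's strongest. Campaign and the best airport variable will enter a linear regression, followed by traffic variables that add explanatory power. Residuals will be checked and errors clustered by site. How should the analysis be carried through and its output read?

Let's count what we have. Our 640 measurements over three campaigns probably represent roughly 200 or more sites. Against about five final spatial predictors, that leaves around forty sites per term, so we are not running out of information, although screening will flatter the fit somewhat.

Could entering the airport first manufacture the result? For a given set of variables, regression coefficients are identical whatever the entry order. Order affects only which variables survive and which get credit for shared variance. A correlation of 0.7 between two predictors widens their standard errors about 1.4-fold, which we can afford. Near 0.9 separation becomes difficult, but our tightest correlations should lie within categories, where we keep just one variable. Swapping similar proxies barely changes predictions. A traffic-first refit will show whether terminal proximity is partly standing in for access roads.

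So we proceed as planned: average duplicates, screen, fit, check residuals for curvature and spatial pattern, and cluster errors by site. We validate by holding out whole sites and repeating the selection, reporting the variance explained beyond campaign alone. Each coefficient is the concentration difference associated with that feature, holding the others fixed. We should expect higher NO2 near the airport and heavier traffic, without reading those coefficients as shares of emissions.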